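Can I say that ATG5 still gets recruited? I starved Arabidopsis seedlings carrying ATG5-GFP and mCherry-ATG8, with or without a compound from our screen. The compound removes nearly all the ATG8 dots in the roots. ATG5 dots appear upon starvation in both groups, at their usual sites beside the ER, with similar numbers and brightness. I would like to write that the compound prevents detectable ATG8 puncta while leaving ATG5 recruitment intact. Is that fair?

Best answer: Yes. Images become ambiguous about recruitment when an early marker turns diffuse, because protein dispersed over tiny membranes looks just like soluble protein. You would then need to fractionate matched tissue before calling it a recruitment failure. Your ATG5 still gathers at its normal sites upon starvation, which is positive evidence of recruitment. Count dots per root area at fixed settings, compare independent experiments, and use your sentence as written. It rightly makes no claim about ATG8 lipidation, which would require its own blot.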